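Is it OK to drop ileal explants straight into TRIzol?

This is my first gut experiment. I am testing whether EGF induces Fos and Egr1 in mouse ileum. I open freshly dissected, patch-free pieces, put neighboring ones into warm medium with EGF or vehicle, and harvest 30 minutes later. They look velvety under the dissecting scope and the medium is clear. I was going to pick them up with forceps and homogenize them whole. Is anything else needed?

Your plan is fine. Picking out the tissue becomes a problem in long incubations, such as overnight, when villi break off and the responding cells may be left in the well. In that case you pellet the medium and extract it as its own sample. After just 30 minutes, with a velvety surface and clear medium, your villi are still on the explant and will go into the TRIzol with it.

Stagger the additions so that every piece gets the same exposure. At harvest, lift each by an edge, drain it briefly, and homogenize at once, using 1 mL of TRIzol for up to about 100 mg of tissue. Purify the RNA, remove genomic DNA, and run RT-qPCR with a stable reference gene.

Work out ΔCq as target minus reference, then report 2^−(EGF ΔCq − vehicle ΔCq) for each pair, counting each mouse once. Handle the vehicle pieces exactly like the treated ones, because cutting and pinching can themselves induce Fos and Egr1.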